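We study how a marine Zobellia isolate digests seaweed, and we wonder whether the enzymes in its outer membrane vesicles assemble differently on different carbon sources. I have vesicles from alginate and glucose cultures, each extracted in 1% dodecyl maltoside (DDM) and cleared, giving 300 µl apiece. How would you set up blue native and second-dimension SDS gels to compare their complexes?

A gel loaded straight from those tubes could suggest that a complex is absent when it is merely smeared along the lane. Vesicle extracts can do this despite clearing, possibly because their abundant lipid dissolves along with the protein.

Start with a pilot, working cold and leaving out the dye. Combine 100 µl of each extract with 900 µl of native sample buffer containing 0.5% DDM. Return each to 100 µl using a 100 kDa regenerated cellulose ultrafilter, which holds complexes while letting much of the detergent through. Try 3,000 × g, pausing to mix gently. Measure protein again, then add 0.5 µl of 5% Coomassie G-250 per 20 µl immediately before loading.

The benefit is not established for your isolate, so include matched loads of untreated extract. If those resolve well, omit washing. If the washed spots remain broad, try another round with 0.1% DDM. Look for small enzymes lost to the filtrate and for new subcomplexes that suggest dissociation. Then process both growth conditions identically for the real comparison.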